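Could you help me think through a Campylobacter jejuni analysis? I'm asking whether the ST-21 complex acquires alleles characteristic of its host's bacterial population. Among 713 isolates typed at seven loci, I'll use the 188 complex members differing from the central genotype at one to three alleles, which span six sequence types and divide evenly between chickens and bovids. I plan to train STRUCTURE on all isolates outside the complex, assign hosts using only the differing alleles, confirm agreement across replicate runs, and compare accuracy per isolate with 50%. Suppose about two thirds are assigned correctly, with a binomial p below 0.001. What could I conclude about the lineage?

The assignment responds only to which variant alleles an isolate carries and how common they are in each host outside the complex. Excluding the complex from training properly stops it predicting itself. However, isolates of one sequence type have identical alleles and receive the same assignment, apart from simulation noise. The 188 isolates therefore represent only six distinct predictions, each weighted by how often its genotype was sampled. Agreement across runs shows only that these predictions are stable.

Suppose the lineage acquired alleles with no regard to host. A variant could still expand in chickens or cattle through ordinary transmission, and its alleles would point to that host about half the time by luck. Every sampled descendant would repeat the same hit or miss. For example, one type with 60 isolates, all from one host and luckily matched, plus chance performance on the other 128, gives 124 correct, or 66%. An even overall split between hosts does nothing to prevent this.

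The binomial test assumes 188 independent trials, with a standard error of about 3.6 percentage points. With six equally common, host-restricted types, the standard error would be about 20 points, and four or more matches out of six would occur about 34% of the time. Types spread across both hosts would narrow that scatter, while unequal abundance would widen it. Clonal repetition is thus easily large enough to produce the whole result.

The data would not establish that the ST-21 complex acquires host-characteristic alleles, nor show that it does not. The p value below 0.001 is invalid for that question, and two thirds merely describes this collection. The analysis should count each sequence type once, or preferably each independent allele import, and permute at that level. Even six matches from six would give only about 0.016 one-sided, so a persuasive test needs many more distinct variants or genome sequences that reveal additional imports.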